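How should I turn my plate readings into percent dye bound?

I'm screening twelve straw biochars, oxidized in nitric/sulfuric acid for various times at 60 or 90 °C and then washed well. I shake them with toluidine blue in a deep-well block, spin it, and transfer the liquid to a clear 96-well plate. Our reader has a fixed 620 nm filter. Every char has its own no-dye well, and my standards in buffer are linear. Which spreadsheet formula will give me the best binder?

Borrow a scanning instrument before you fill in that column. Your harsher treatments can leave chars that leak brown material despite washing. It appears to complex with dissolved dye and displace the peak some 35 nm to the red. Through a fixed filter, a displaced peak looks like missing dye, so your winner might just be the leakiest char. The no-dye wells only account for the brown color itself.

For every char, prepare a dye-free extract with your usual dose, pH and shaking time. Scan it alongside the assay liquid and dye alone. Subtract the extract's spectrum from the assay spectrum, and see whether peak position and shape match dye alone within well-to-well scatter. Also try a blank-corrected standard series in particle-free extract against your buffer series, which is a logical though unproven extra check.

Where everything agrees, use 100 × (C0 − Cf)/C0, with C0 the dye-only concentration and Cf the leftover concentration. Where it doesn't, record the interference, enter "not quantifiable" and drop that char from the ranking. A different filter won't rescue it, because complexed dye may have a different absorptivity.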